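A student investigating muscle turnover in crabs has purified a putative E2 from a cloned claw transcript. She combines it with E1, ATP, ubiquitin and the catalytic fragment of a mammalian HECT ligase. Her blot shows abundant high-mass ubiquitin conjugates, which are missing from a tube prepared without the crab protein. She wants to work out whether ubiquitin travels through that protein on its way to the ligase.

Write the signal schematically as B + P + C: background, effects of the protein's presence, and its catalysis. Omission leaves B, so the difference is P + C, which can be positive even when C is zero.

An equal amount of folded, unchargeable cysteine-to-alanine mutant leaves B + P. Comparing wild type against it isolates C.

She should infer transfer only if conjugation needs that cysteine and ligase-free charging yields a reduction-sensitive band about 8.5 kDa higher.

For Ubc13 relatives, partners alter both readouts, so charge without the partner, assay both ways, and include monoubiquitination and free chains.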